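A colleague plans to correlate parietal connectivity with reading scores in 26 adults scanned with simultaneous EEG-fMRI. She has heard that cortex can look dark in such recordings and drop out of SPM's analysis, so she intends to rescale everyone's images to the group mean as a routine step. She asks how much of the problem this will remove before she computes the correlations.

These gaps arise because SPM by default keeps only voxels above 80% of the global mean in every volume, and the group analysis keeps only voxels present in everyone. One person's dark patch can therefore leave a region untested.

Her remedy is workable, though not shown to beat changing the mask, and no fixed share of recovery can be promised. It brings individuals to the group average, so darkening common to everyone remains. It also multiplies noise along with signal, leaving temporal signal-to-noise ratio unchanged.

She should first inspect masks and mean images. If usable cortex is excluded, she should average the participants' normalised, smoothed means, M, to obtain G, and multiply each person's smoothed volumes by G / M, guarding against near-zero denominators. After refitting, she can measure the coverage regained. For remaining holes, she can try a lower intensity threshold with an explicit brain mask, which may admit noisy voxels.

She should then regress connectivity on regional attenuation, 1 − M / G. A relationship suggests lingering artefact, while finding none in a small sample is only modestly reassuring. Only covered regions with usable signal should enter her reading correlations.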